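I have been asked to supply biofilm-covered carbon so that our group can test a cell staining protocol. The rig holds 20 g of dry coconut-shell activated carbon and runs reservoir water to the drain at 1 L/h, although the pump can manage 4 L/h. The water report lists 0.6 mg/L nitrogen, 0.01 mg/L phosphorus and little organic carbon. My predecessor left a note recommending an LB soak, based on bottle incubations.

I can see why bottles would favour LB, since nothing replaces their minerals. My rig does replace them, so I need the total delivered, which is concentration × flow × time ÷ dry mass.

Over 192 hours, I get 5.8 mg nitrogen and about 0.1 mg phosphorus per gram. A load of 10 mg substrate carbon calls for around 1.2 mg and 0.26 mg. Those targets are probably generous, but phosphorus looks short. Raising the pump to 3 L/h brings it to 0.29 mg.

That makes sucrose my choice. It stays on the carbon while minerals arrive, and could give me several times the biofilm of LB. I will shake the 20 g in 1 L of sterile 0.48 g/L sucrose for 24 hours, measure the dissolved organic carbon removed, then rinse briefly and pack.

I will arrange staining for roughly day eight, before numbers fall. The ranking is untested in this water, so I will also run small LB and unloaded columns at the same flow per gram and compare identically sonicated samples.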